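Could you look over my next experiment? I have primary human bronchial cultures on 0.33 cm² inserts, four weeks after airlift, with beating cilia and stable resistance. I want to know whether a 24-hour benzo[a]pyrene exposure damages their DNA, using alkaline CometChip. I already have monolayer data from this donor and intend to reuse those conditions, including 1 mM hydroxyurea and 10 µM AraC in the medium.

Change the inhibitor concentrations first. Hydroxyurea (HU) and AraC hold excision repair intermediates open as detectable breaks, but amounts that monolayers tolerate raise damage in differentiated vehicle controls. You would lose room to see a response.

1. Make 0.25 mM HU/2.5 µM AraC your starting choice, supplied basally for all 24 hours. This rests on limited work from one laboratory, so also pilot 0, 0.125, 0.5 and 1 mM HU at the same 100:1 ratio.
2. At every level, wash off mucus and apply vehicle or 25 µL of 30 µM benzo[a]pyrene in buffered saline with 0.5% DMSO. That delivers 0.57 µg/cm². Doses sufficient for your monolayers may show nothing here.
3. Score median percent tail DNA per insert. Keep a pair that reveals benzo[a]pyrene damage and leaves controls near 20%, with 30% as the ceiling. Confirm tolerance by lactate dehydrogenase release and barrier resistance.
4. Run 0.04–1.14 µg/cm² with and without that pair, comparing each arm with its own vehicle. Watch for cytotoxicity at the top dose.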